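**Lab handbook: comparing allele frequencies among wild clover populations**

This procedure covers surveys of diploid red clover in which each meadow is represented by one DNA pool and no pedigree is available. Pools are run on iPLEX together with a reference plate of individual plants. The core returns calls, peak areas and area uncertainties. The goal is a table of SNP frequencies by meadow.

1. Calculate area minus uncertainty for alleles A (x) and B (y) throughout. Raw noise peaks scatter homozygotes, and subtracting can compact them while sparing heterozygotes.
2. Omit weak assays (x + y below about 3), zero negatives and obtain the proportion p = atan2(y, x)/(π/2).
3. Anchor each SNP's reference AA, AB and BB means at 0, 0.5 and 1, then interpolate pools linearly and clamp. A heterozygote anchor alone leaves homozygote offsets, which can be large.
4. Review raw and subtracted cluster plots, because supporting evidence is limited and faint real peaks may disappear.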